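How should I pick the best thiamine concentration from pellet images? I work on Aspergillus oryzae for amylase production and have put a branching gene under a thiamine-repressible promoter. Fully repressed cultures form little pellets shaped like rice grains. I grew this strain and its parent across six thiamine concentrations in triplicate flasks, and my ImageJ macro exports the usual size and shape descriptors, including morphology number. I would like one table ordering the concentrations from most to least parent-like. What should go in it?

A quick table sorted by morphology number could tell you that lowering thiamine does nothing, even while your pellets are getting bigger and rounder. Sort by solidity and you might crown the most stunted culture.

Your macro presumably uses MN = 2√A × S / (√π × D × AR), with area A, maximum diameter D, aspect ratio AR and solidity S (area divided by convex hull area). For near-ellipses, that reduces to roughly (S/AR)^1.5. During partial rescue, long hyphae may reappear on only parts of a previously smooth surface. The ragged edge pulls S down, offsetting the welcome drop in AR. As pure arithmetic, 0.91/1.40 and 0.78/1.20 both give an MN near 0.52. Pooling the descriptors into one distance still lets solidity penalise recovery.

Build the table this way instead:

1. Graph each of the four components, and MN, against thiamine. Use one point per flask and overlay the parent.
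2. Add percent pelleted, which is 100 × pellet area / total fungal area. Pick the size boundaries between debris, dispersed hyphae and pellets from your outline overlays. Mats can pass as pellets, so dilute those samples or exclude the mats.
3. Work out every descriptor's difference from the parent at the same concentration, and compare neighbouring concentrations. Get intervals from the replicate flasks.
4. If descriptors point in different directions, examine the margins by microscopy. Is low solidity coming from healthy new hyphae, broken pellets or thresholding errors?
5. Rank on the differences in diameter, aspect ratio and percent pelleted. Area adds little. Admit solidity only if it visibly follows recovery, and flag ties, disagreements and uncorrected defects.
6. Compare your order with hyphal length and length per branch in young growth on agar.

Don't skip step 4, because support for this explanation is narrow and comes from looking at A. niger. If your components turn out not to oppose each other, MN is a perfectly good summary column.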